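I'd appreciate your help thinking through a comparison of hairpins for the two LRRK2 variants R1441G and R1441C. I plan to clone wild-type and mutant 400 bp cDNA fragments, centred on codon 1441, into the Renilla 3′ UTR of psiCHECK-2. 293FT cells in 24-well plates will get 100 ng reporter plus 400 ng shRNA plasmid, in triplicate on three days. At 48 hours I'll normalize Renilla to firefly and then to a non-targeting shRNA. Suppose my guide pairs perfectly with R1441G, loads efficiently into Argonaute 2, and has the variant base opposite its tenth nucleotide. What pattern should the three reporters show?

I'll start with the pairing. Codon 1441 is CGC in wild type, GGC in R1441G and TGC in R1441C. A guide matching R1441G therefore has C at position 10, which faces C in the wild-type RNA and U in R1441C. Both are pyrimidine mismatches beside the bond that Argonaute 2 cleaves, with no G:U wobble to rescue pairing.

What does this reporter take for granted? It was built for short, accessible targets whose cleavage destroys the Renilla message, and a coding fragment in a 3′ UTR normally qualifies. I wonder whether 400 bases might fold differently from full-length LRRK2. They might, but about 200 native bases on each side preserve much of the local structure, and the alleles differ by only one base. To reverse the ranking, that base would have to bury the matched site selectively, which seems unlikely. Folding should mostly affect overall potency, while discrimination arises within Argonaute.

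I also note that all three reporters match the seed, so abundant shRNA could repress the mismatched ones without efficient cleavage. A single such site usually gives modest repression, enough to narrow the gap but unlikely to close it.

So I expect strong knockdown of R1441G, with wild type and R1441C both largely spared. As rough estimates, R1441G should fall to 10–30% of the non-targeting control, while the other two stay around 60–100%, with no dependable order between them. R1441C would need its own guide, with A at position 10.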